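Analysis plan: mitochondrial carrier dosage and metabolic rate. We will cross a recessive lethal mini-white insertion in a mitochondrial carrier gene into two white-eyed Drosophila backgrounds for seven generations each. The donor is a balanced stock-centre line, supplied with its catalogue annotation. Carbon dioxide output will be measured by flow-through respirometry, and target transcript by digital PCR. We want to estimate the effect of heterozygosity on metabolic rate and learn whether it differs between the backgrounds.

Eye pigment reports the position and number of mini-white elements without identifying the gene they disrupt. An unlisted element can recombine away from the intended one during backcrossing, and each may be homozygous lethal. Selecting dark eyes could therefore leave different insertions in our two backgrounds and imitate a background effect. Pooling shades would mix genotypes. Line identity will be settled before any respirometry.

1. **Assays.** We will run a junction PCR from the transposon into the flanking gene, a transposon-internal PCR and a genomic control. The donor and both recipients will be included.

2. **Separation.** Carriers matched for age and sex will be inspected each generation. Every shade, however faint, will immediately found its own line, with founders genotyped after breeding. This step has priority because no later analysis can recover a discarded allele.

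3. **Assignment.** Only junction-positive lines will count as mutant. Lines with the internal product but no junction will be retained as additional controls. If no line has the junction, we will restart from the donor.

4. **Completion.** Positive lines may still hold both elements. Crossing will continue until carriers yield a single pigmented class, followed by repeat genotyping.

5. **Expression.** We will begin with six biological replicates per group and report the heterozygote-to-sibling ratio with its confidence interval. Halving is not required, since a true reduction may be only about a quarter. A line lacking the allele can run about a third above normal, so unchanged or raised expression will prompt a review of the shade selected and its genotype.

6. **Outcome.** Metabolic rate will be modelled on genotype, background and their interaction, with wild-type siblings as the reference.

These precautions derive from one stock, jeb[k05644], in which orange marks the intended allele. We will not assume that pale is correct here. Because closely linked or similarly pigmented elements can evade sorting, we will also measure transgene copy number in the finished lines.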